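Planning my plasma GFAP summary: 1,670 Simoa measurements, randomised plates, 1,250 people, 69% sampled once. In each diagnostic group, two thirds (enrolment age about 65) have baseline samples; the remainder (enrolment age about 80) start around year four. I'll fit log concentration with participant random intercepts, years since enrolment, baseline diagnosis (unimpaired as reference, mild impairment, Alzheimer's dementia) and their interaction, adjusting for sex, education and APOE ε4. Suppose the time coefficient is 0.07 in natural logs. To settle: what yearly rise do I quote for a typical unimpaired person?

GFAP leaves astrocytes, enters blood, survives storage and becomes a Simoa reading. Losses in the freezer could make older samples read low and mimic a rise, but GFAP is fairly stable frozen, and randomised plates keep assay drift from tracking visit year. Neither is likely to contribute much.

The important loss occurs when the readings enter the model, because age is left behind. Plasma GFAP climbs substantially with age. Samples at year zero come from people of about 65, whereas those joining at year four are by then about 84. The model sees four years where there are nineteen years of age difference. At a rough 0.03 log units per year of age, that gap is 0.57, which resembles a slope of about 0.14 per study year.

Random intercepts do not remove this, because they assume that a person's underlying level is unrelated to when that person is sampled. The fitted coefficient therefore blends change within people with differences between them. Only about 390 people have repeats, mostly just two samples, while about 860 inform the slope solely through comparisons between people. With a true slope of 0.03, giving those comparisons a little over a third of the weight would produce 0.07. Having the same imbalance in every diagnostic group may partly protect the interactions, but it leaves the reference slope biased.

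The coefficient converts to 7.3% a year, but that should not be quoted as a typical unimpaired person's rise, since it is probably a substantial overestimate. The model needs refitting with enrolment age, and with time split into each person's mean sampling time and deviations from that mean, retaining the diagnosis interactions. The figure to quote is 100 × (exp(b) − 1), with its interval, where b is the unimpaired within-person coefficient. Roughly 3 to 4% is plausible, but only the refit can supply the number.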